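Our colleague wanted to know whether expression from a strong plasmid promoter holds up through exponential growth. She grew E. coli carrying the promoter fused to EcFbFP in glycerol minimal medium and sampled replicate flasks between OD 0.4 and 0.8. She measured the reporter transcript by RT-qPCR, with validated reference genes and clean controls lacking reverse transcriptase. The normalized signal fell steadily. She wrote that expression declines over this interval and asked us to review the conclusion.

Her reading is sound. This combination of host, reporter and medium would deserve suspicion if the signal were fluorescence divided by OD. Strongly expressed EcFbFP can lose fluorescence per unit biomass in minimal medium, particularly on glycerol, while its promoter stays steady. Protein degradation contributes, and a shortage of flavin may also leave new protein dark. A fluorescence experiment would therefore call for iLOV and a matched YFP or GFP comparison.

However, she measured RNA. Both of those processes act on the protein after translation, and her assay does not depend on that protein surviving or glowing. She has no reason to rebuild the construct or run Western blots.

She should finish the ordinary analysis. For each sample, subtract the mean reference Ct from the reporter Ct to get ΔCt. Subtract that flask's first ΔCt to get ΔΔCt, and calculate relative abundance as 2^(−ΔΔCt), correcting for amplification efficiency if needed. She can then plot the values with the variation between flasks and report that transcript abundance falls over the sampled interval.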